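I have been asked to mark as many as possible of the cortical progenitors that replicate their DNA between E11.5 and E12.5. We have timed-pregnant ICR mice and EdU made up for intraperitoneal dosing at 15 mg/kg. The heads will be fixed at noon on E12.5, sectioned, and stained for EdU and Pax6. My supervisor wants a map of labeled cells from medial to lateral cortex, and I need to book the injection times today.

My instinct is to inject every four hours so that few cells slip through S phase unlabeled. Is there a reason to hold back? There would be if I needed reared offspring, because that frequency on this embryonic day can cost nearly every pup through stillbirth or abandonment. But these heads go into fixative at E12.5, so delivery and nursing never come into it. I will book six injections, four hours apart, starting at noon on E11.5. EdU can still harm tissue, so I will check the sections for dying cells against vehicle controls.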